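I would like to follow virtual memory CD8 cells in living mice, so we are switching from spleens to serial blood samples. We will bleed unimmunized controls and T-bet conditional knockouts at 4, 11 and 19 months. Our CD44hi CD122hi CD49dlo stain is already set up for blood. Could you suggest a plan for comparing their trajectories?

Add anti-Ly49 clone 14B11 before the first bleed. In spleen, your gate includes many Ly49+ CD8 regulatory cells. Unlike virtual memory cells, they peak in middle age and seem not to need T-bet, so pooling could distort each curve differently.

At every bleed, measure the gate's Ly49+ fraction, f, and calculate virtual memory frequency as gate frequency × (1 − f). Plot both subsets.

The evidence comes from C57BL/6 spleens, and labs disagree. Validate with paired blood and spleen samples, checking that Helios is concentrated in the Ly49+ cells.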